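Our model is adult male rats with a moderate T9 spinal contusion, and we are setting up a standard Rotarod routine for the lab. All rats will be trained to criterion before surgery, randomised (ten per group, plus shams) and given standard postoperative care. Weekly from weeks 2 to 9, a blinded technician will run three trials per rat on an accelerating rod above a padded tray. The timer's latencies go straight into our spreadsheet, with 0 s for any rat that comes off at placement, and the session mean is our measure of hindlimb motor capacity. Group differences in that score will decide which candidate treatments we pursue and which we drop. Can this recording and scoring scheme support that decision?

The decision requires that a longer latency reflect better hindlimb capacity. Pretraining establishes that each rat can perform the task, randomisation guards against baseline differences, and blinding limits handling bias. Three trials reduce random noise. None of these establishes why a trial ended.

The timer records only when the rat leaves the rod. A rat may fall because its hindlimbs fail, prolong the trial by hanging on with its intact forelimbs, or deliberately jump off. Eight weekly sessions provide 24 opportunities to learn that leaving early ends the effort and brings a soft landing. Training before surgery does not exclude this, since the task becomes harder after injury and avoidance can develop later.

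The zero rule is especially vulnerable. A rat unable to support itself and a capable rat that steps off at placement both receive the worst possible score. For a rat capable of 90 s, one such exit lowers the session mean to 60 s, and two lower it to 30 s. Two habitual refusers in a group of ten otherwise similar rats would lower the group mean by 20%.

These errors need not cancel between groups. Better recovery may make deliberate dismounting easier, and treatments may alter pain, anxiety or motivation. An effective candidate could therefore look worse. Shams cannot correct for behaviour specific to injured rats, and the spreadsheet would retain nothing from which to recover the distinction. Discarding all zeros would also fail, because it would remove true inability.

As written, the scheme cannot safely support the decision. The blinded technician should classify every trial as a fall, deliberate exit, clinging or inability to stand, with preset rules that retain true failures, stop timing at clinging, and repeat deliberate exits, reporting persistent refusal separately by group. Candidates should then be pursued or dropped only after comparison with blinded open-field hindlimb scoring.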